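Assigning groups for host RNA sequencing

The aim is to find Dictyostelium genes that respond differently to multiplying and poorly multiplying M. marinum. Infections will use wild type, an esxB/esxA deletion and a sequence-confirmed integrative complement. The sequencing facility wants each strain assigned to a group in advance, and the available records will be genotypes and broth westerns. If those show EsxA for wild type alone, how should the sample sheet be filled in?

The usual shortcut is to group both EsxA-negative strains as poor growers, but that may pool opposite phenotypes. An integrative complement can multiply at about the wild-type level in Dictyostelium despite a blank broth western. Mislabelling it would blur the very host differences you want to find.

Establish growth before submitting the sheet. Infect with all three strains in parallel, verify similar initial loads, and remove and suppress extracellular bacteria. Calculate final load divided by initial load for each strain in independent experiments. There is no known rate of rescue among such clones that could stand in for this measurement.

Give the sheet separate columns for genotype, EsxA detection and measured growth. Restored growth does not demonstrate normal secretion or membrane damage, so measure those directly if you mean to attribute a host response to them.

Place the complement with the multiplying strains if it reproducibly surpasses the deletion and comes close to wild type. Otherwise, leave it out of the two-group contrast while you investigate the clone.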